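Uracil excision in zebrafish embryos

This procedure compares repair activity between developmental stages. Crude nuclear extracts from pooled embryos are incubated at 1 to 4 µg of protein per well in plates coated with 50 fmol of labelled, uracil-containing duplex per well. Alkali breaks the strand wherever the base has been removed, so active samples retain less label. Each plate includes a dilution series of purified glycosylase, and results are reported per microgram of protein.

1. Make up all reactions, including standards, with 1 µg/ml herring sperm DNA. This step matters most. Without competitor, extract proteins appear to coat the substrate, so excision looks poor and worsens beyond about 0.5 µg per well.

2. Vary the competitor at your largest embryo load, because these amounts are only guides for fish material. Keep the lowest concentration that maximizes cleavage without shifting the standards.

3. Check access by following extract with excess purified glycosylase, then alkali. Cleavage should equal that in wells given enzyme alone. A deficit suggests that the DNA is still covered.

4. Fit retained label y against standard activity x as y = A·exp(−Bx) + C, because the response is curved. Calculate x = −ln[(y − C)/A]/B for samples clear of the plateau.

5. Dilute each stage's extract and report only loads where doubling protein doubles activity. Otherwise, changes in DNA-binding proteins could pass for developmental changes in repair.

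6. Include lesion-free wells to detect nucleases, and wells with uracil glycosylase inhibitor to establish how much activity comes from UNG.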